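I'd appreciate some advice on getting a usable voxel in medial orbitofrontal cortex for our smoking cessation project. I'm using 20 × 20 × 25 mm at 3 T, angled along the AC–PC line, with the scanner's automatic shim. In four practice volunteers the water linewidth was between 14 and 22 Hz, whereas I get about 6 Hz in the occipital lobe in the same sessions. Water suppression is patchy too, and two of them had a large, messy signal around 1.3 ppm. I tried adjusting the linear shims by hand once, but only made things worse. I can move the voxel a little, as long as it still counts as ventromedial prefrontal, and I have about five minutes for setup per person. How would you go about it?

I'd move the voxel 5 to 10 mm up and slightly back, so it sits just in front of and below the genu of the corpus callosum. Your linewidths almost certainly come from the air in the sinuses, whose field distortion is too local for linear shims to fix. That also explains the patchy water suppression, while the 1.3 ppm signal is probably lipid from outside the voxel.

Trim the superior-inferior dimension to 15 mm, giving 20 wide by 25 long by 15 high, and keep at least 10 mm above the skull base. Matching the original signal-to-noise would take about 1.8 times the averages, although narrower lines will repay some of that.

Spend one minute on placement, with saturation bands below and in front, and two or three on a second-order FASTMAP-type or field-map shim. Then recentre the frequency and recalibrate water suppression, using VAPOR if available. Aim for 10 Hz or less. Above about 12 Hz, move up another 5 mm and reshim once.

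If lipid persists, reverse the slice gradient polarity or use semi-LASER to reduce chemical shift displacement. Try it all on two volunteers, including a chin-up head position, which often improves the orbitofrontal field, and save screenshots to standardise placement. Your fallback is pregenual anterior cingulate, which shims much more reliably but should be labelled as such.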